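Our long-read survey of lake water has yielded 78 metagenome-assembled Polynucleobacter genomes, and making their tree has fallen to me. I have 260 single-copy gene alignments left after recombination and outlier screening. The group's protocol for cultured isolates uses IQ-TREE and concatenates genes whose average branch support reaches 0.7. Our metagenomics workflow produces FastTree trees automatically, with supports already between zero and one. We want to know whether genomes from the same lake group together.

I should score these genes with IQ-TREE in fast mode before applying the protocol's threshold. The ready-made trees look convenient, but FastTree's SH-like numbers sit well above SH-aLRT numbers. With relatives this close, I could keep nearly everything when the intended filter would discard something like half. Assembling genomes from lake water does nothing to remove a difference between the programs.

Each alignment gets one core and `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. My score is the total internal support divided by 100 times the number of internal branches, with zero-support branches left in. I'll check the spread of scores and count how many reach 0.7, since the evidence is too narrow to predict my own pass rate.

Then I'll concatenate the survivors and run several independent IQ-TREE searches with model selection. Filtering doesn't guarantee a truer tree, so I'll see whether any lake groupings also appear with all 260 genes. My methods paragraph needs the software, models, cutoff and percentage surviving.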